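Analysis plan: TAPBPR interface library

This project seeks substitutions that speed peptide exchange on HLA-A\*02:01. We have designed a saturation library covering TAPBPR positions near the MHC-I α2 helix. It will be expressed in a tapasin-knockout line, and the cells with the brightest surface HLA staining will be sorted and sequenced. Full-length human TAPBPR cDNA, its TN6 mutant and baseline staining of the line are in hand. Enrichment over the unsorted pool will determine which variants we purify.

We will build the library as luminal domains fused to the HLA-G transmembrane domain, allowing surface expression. Native-format rescue cannot establish editing, because even TN6, which loses binding to folded MHC-I, rescues there, probably by chaperoning nascent molecules.

Before sorting, we will test wild type and TN6 in both formats, scoring fluorescence as (TN6 − vector)/(wild type − vector). We expect a high native score. Sorting will proceed only if the wild-type chimera rescues and chimeric TN6 scores near zero. Enriched variants will require confirmation by peptide exchange with purified ectodomains.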